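## Growth at a high dose can hide activity

When screening flavonols against Staphylococcus aureus, it is unsafe to test one or two high concentrations and report "inactive" or "MIC > X" because the bacteria grow. In broth cultures of a reference strain, kaempferol, quercetin and galangin inhibit within a narrow window, with growth, measured as turbidity, returning at just two to four times the minimum inhibitory concentration (MIC). Inhibition above the window can be temporary and gone by the next day's reading.

## Run the full series

This procedure is a workable way to find a window.

1. Prepare twofold dilutions in DMSO from a 10.24 mg/mL stock, for final concentrations of 8–512 µg/mL in triplicate.
2. Add 10 µL per well and bring to 200 µL with about 5 × 10^5 CFU/mL in Mueller-Hinton broth, giving 5% DMSO throughout.
3. Include growth controls, solvent controls and cell-free compound blanks at each concentration. Flavonols are colored and poorly soluble, and optical density responds to particles as well as cells.
4. Incubate at 37 °C, read OD600 in every well at 20–24 h, and subtract the blanks.
5. Report the lowest concentration preventing growth and any higher ones permitting it. When every well grows, report MIC > 512 µg/mL with the range tested.

## Why it happens

The cause is unknown. Precipitation or aggregation is one possibility, either lowering the dissolved dose or adding turbidity that resembles growth. A full series finds the low-dose activity whatever the cause.

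## Check your own system

Results differ between labs, even for the same compound, so check the pattern by running the series on your own strain. If inhibition falls at higher doses, confirm it with colony counts or replicated, blank-corrected hourly growth curves over 24 h.

## Where it applies

The reversal occurs in ATCC 25923, but not every flavonol reverses or is merely bacteriostatic: myricetin kills the same strain at four times its MIC without regrowth. Nor does a full series always reveal a window: kaempferol fails to prevent growth of some clinical isolates throughout the range. Quercetin can require about 300 µg/mL, so don't narrow the range around kaempferol's or galangin's low MICs. For untested compounds, species and media, assume neither a window nor steadily rising inhibition.

By default, test each compound in twofold steps across about 8–512 µg/mL and read every well before calling it inactive in that range.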